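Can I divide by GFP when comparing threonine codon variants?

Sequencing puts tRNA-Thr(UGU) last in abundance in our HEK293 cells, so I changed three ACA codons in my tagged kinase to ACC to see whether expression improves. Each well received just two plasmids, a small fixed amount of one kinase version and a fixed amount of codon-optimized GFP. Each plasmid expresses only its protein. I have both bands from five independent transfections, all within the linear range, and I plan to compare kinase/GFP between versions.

Yes, that is a suitable analysis for this design.

A co-transfected reporter becomes a doubtful denominator when the experiment raises the supply of a scarce tRNA. Overexpressed tRNA-Thr(UGU), for example, can lift optimized GFP in HEK293 cells despite its near absence of ACA, and dividing by GFP then cancels part of the target's response. Your wells received only the kinase and GFP plasmids. You edited three codons in the target and added no tRNA, so both groups translate GFP from the cells' own pool. GFP can do its usual job of correcting for differences in delivery.

Subtract background from each band and calculate kinase/GFP for every lane. Within each transfection, divide the ratio for the ACC version by the ratio for the original. Take the logarithms of those five fold changes, calculate their mean and confidence interval, and convert back for reporting.

A value above one means that the recoded construct gives more protein for the same delivery. If you also want to know whether that reflects more transcript or more protein per transcript, measure the kinase mRNA.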